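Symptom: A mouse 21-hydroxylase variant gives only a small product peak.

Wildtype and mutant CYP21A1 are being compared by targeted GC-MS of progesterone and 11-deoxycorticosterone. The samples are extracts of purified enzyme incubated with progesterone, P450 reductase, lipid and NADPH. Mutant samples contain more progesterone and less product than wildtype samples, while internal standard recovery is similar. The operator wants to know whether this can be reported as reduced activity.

Likely cause: The variant converts progesterone more slowly, just as the peaks suggest.

A short target list becomes a problem with urine from deficient mice. The intact animal reduces and repeatedly hydroxylates its surplus progesterone, so the marker there is tetrahydroprogesterone with three added hydroxyls, which human analogy misses. These incubations contain purified proteins, with none of the enzymes responsible for that further metabolism. Substrate and immediate product are therefore the right things to measure.

Action: Keep the present acquisition method and complete the ordinary controls.

1. Match the amounts of P450, reductase and substrate between reactions.
2. Include a blank without NADPH to establish background.
3. Choose conditions under which product formation is linear with time and enzyme amount.
4. Calibrate with authentic 11-deoxycorticosterone, and make sure the small peak exceeds the quantification limit.
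5. Divide product formed by incubation time and enzyme amount, then express the mutant rate as a percentage of wildtype.

If the difference persists across independent protein preparations, report reduced activity under those assay conditions.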